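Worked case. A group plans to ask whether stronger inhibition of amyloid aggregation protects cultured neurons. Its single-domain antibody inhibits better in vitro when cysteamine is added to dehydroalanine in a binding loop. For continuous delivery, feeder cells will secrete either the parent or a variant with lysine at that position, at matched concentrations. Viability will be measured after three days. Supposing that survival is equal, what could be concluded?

Potency is being established with one molecule and its consequences tested with another. Such an inference holds only if the substitute retains whatever produced the potency, including any unintended structural effects of the original's preparation.

Lysine approximates the adduct's charge and size. It does not reproduce the D/L mixture left by addition to dehydroalanine, and its loop may sit differently. Either difference might matter, and neither is a demonstrated cause. What is known, from a single site, is that lysine can fall short of the adduct even after identical treatment. Equal survival could therefore mean that the neurons never received a stronger inhibitor. Concluding that stronger inhibition brings no benefit would risk a false negative.

The result would show only that this lysine variant gives no detectable extra protection. The gain must be credited to the chemically made antibody alone until a direct comparison extends it. The group should titrate parent, adduct, lysine variant and chemically treated variant together, using unseeded reactions and reactions with about 30% preformed seeds to separate nucleation from elongation. Unless lysine matches in dose response and mechanism, the neurons should be dosed with purified adduct, against purified parent.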